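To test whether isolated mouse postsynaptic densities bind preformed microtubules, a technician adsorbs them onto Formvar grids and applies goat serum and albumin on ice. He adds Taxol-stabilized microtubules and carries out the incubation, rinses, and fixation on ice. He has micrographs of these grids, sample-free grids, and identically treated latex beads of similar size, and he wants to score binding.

Question 1. When does a grid need a second, warm serum block?

It needs one when cold-blocked film will meet microtubules at 37°C, where it can be sticky and produce chance contacts.

Question 2. Does that apply here?

No. These grids stayed on ice through fixation, so they were already blocked at the assay temperature.

Question 3. How should he proceed?

He should score the existing images as usual, checking that sample-free film is nearly bare and comparing the fraction of densities contacted with the fraction of beads contacted. Contact above that background supports binding.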